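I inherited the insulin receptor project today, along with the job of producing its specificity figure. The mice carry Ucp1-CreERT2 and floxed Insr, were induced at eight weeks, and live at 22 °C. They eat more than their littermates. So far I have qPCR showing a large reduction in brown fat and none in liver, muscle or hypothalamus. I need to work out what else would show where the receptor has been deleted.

My first instinct is to add striatum, kidney and heart, but that only tests places I happen to think of. All could read normal while this driver recombines in a small fraction of choroid plexus cells. Grinding up whole brain won't rescue me either. If affected cells supply 1% of the message, losing it moves Ct by −log2(0.99), under 0.02 cycles.

So I need a map before I choose tissues. I'll cross our own driver to Rosa26-tdTomato and copy our age, dosing and temperature, with Cre-negative and uninduced controls. I'll scan organs widely, then cut sections, including ventricles with the plexus intact.

Red cells will only be candidates, since the reporter may recombine more easily than Insr. Each positive site gets its own dissection and deletion PCR in our floxed mice. If Insr is lost somewhere that could influence feeding, I'll need local deletion or another driver.

The plexus evidence is thin and demonstrates no functional effect. Still, until I've looked, my legend will list the tissues tested and name the choroid plexus as a reported recombination site we haven't examined.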